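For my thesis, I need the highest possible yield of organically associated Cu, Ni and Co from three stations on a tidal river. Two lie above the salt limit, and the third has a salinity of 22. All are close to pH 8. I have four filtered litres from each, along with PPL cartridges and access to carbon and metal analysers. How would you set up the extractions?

Most people would begin by loading everything at its own pH, fearing that acid will strip the metals off. At your freshwater stations, that sacrifices more than it saves, since negatively charged ligands slip through PPL with the metals still attached.

Take those two waters to pH 2 with trace-metal-grade HCl, checking with a meter. Use cartridges prepared with methanol and 0.01 M HCl, and apply no more than about 1 mmol carbon per gram. You should retain around four times the organic matter. Despite some dissociation, that means roughly twice the Cu and Ni and four times the Co.

Treat the salty station differently. From a salinity of about 17 upward, natural pH gives as much Cu and Ni or more, while Co generally still favours acid. Split that sample and extract it both ways.

The pattern is known from few systems, so also run duplicates of one upstream water at each pH and compare blank-corrected yields. State the loading pH with every result, and compare stations only at matching pH.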